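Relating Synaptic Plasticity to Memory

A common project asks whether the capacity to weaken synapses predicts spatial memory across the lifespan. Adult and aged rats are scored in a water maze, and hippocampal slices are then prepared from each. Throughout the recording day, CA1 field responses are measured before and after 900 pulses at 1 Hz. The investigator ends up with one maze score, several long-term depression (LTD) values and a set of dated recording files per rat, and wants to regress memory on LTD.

The regression is only as good as the value assigned to each rat, and averaging all its slices gives a misleading one. LTD is nearly absent for about three hours after dissection and then grows, more slowly in aged tissue. At four hours, aged slices may show half the adult amount or less, although the gap largely closes by six. Because old rats also tend to navigate worse, this delay alone can create a correlation with memory, even under identical schedules.

First recover the interval from dissection to train for every slice. Calculate LTD as 100 × (1 − slope 30–40 minutes after the train / baseline slope), and plot it against that interval by age. Estimate each rat's capacity from trains begun at about 5–7 hours, provided both curves are level there. If late recordings are missing, collect them in further animals. Then regress memory on these estimates, including age as a covariate.

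Present the 3–5 hour analysis separately. The timings rest on one laboratory's work, and late measurements might conceal a deficit that matters in life.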